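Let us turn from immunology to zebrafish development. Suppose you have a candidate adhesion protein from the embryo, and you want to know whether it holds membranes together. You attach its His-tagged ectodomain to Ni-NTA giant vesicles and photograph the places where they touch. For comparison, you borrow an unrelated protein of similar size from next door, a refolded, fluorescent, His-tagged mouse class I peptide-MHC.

That borrowed protein may itself glue vesicles together. Having no known homophilic interaction does not make it inert, and a sticky reference could hide your candidate's activity. The evidence is from a single laboratory, so test your own tube. Image each protein alone at the intended loading, subtract background, and divide contact brightness by the summed brightness of the two free membranes. Overlap gives one, and accumulation gives more. Try CD58 too, which, like several other tagged proteins, normally stays uniform. Accept a negative control only after measuring it near one.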